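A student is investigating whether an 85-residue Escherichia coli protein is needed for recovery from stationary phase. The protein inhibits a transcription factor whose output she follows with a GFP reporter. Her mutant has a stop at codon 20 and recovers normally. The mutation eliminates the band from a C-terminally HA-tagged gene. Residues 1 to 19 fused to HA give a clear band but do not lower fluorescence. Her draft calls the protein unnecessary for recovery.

**Question 1. Do her data establish that the mutant has lost the inhibitor's function?**

They do not. Ribosomes stop before reaching the tag, so the band would vanish whether or not the remaining peptide worked. Her fusion is also a different molecule from that peptide. HA adds nine residues to nineteen, lengthening it by nearly half, which could upset folding, binding or localization. The clear band proves only that the fusion accumulates. A peptide this short can apparently be fully active when bare and inactive when tagged, so her mutant may recover because it still has an inhibitor. Evidence for this is narrow, and she must test whether it applies here.

**Question 2. Which experiment would reveal surviving activity?**

She needs to compare the exact, untagged allele with one that makes no peptide. First she lists all possible products, including those from downstream in-frame starts. She then eliminates them with a stop at codon 2, removal of all in-frame starts, or a deletion sparing overlapping genes, checking that her choice leaves no shorter protein.

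She measures normalized GFP side by side for wild type, the untagged mutant, the null and an empty control. Nearly identical transcripts help separate peptide effects from RNA effects. She then calculates:

Retained activity = (null − mutant)/(null − wild type).

A value near zero supports loss of inhibition, and one near or above one indicates that inhibition survives. The HA fragment counts as evidence only if it behaves like the same construct without HA. Moving or swapping the tag cannot substitute for that check.

**Question 3. How does she decide whether recovery requires the protein?**

She measures recovery in the null. If that is also normal, the protein is dispensable under her conditions. If only the null is defective, she checks that the untagged fragment rescues it. Meanwhile, her draft should say that truncation at codon 20 caused no detectable defect, that the remaining peptide may be active, and that the requirement is unresolved.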